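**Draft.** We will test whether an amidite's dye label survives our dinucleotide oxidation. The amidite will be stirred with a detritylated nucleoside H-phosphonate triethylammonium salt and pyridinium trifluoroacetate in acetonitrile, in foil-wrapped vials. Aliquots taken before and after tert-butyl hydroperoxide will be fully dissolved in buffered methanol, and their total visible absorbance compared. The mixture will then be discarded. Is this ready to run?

**Comments.** Photobleaching is the obvious concern, but the foil deals with it.

The draft omits a deprotection that has a second use. Acid and pyridine can also help such salts dissolve, so going without may leave much of the amidite uncoupled. That would matter if the readout depended on how much dimer formed. Here, however, the dye meets the oxidant and contributes to the absorbance whether it has coupled or not. Proceed as written.

1. Mix the salt, amidite and activator, and stir for 10 minutes.
2. Take the first aliquot.
3. Add 3 equivalents of hydroperoxide, and sample again after 30 minutes.
4. Compare the spectra, correcting for dilution.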